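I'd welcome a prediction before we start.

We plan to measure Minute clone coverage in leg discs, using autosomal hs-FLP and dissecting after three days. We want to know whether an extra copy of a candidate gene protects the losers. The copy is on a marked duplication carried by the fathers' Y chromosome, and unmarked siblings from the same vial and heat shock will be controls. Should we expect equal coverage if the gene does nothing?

Most people would worry about variation between heat shocks, but your groups share one.

I'm more concerned that the rule assigning animals to groups also divides them by something else. Each group then represents a different slice of the population, and the contrast between slices can hide or reverse a real effect. Ship-based plankton records can miss regional warming altogether, probably because their routes slide toward colder water.

Your carriers will all be male and your controls female. In the wing pouch, Minute cells cover substantially less area in males, even with autosomal FLP, although neutral clones don't differ and border apoptosis doesn't detectably either. If legs behave similarly, an inactive gene would look harmful, and real protection could be cancelled. That is only a suspicion. The mechanism is unknown, and even the direction may differ in another tissue.

Add a matched cross whose fathers have an ordinary Y, and heat-shock it alongside. Sex its larvae before dissection. Comparing its brothers and sisters should reveal whether leg discs have a gap, and its males are the proper controls for your carriers. Measure the fraction of losers dying at clone borders separately, again male against male, before attributing any coverage change to competition.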